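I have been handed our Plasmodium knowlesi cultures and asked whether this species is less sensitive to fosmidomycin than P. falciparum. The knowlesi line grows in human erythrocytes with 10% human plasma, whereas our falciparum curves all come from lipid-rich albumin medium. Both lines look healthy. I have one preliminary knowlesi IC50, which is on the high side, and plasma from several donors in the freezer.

I can't attribute that difference to species yet. Falciparum salvages prenols when fosmidomycin blocks its own supply, so healthy untreated cultures don't establish equivalent media. A tenth-volume of plasma protects it, probably through geranylgeraniol, and stripping the lipids cuts its IC50 to around a third. Support for that figure is narrow, and I'll have to check whether knowlesi behaves similarly.

I'll run both species in whole and delipidated portions from each donor, matching readout and exposure in life cycles. After dialyzing away solvent, I'll give the stripped medium 30 µM each of palmitate and oleate, plus 6 µM cholesterol. These cannot substitute for prenols. My pilot will use doubling concentrations, reaching sixteenfold either side of one third of each whole-plasma IC50. I'll summarize donor-matched whole/delipidated IC50 ratios geometrically and test rescue with 5 µM geranylgeraniol over a higher drug range.

Even a remaining species gap could reflect salvage. Extraction may leave prenols, erythrocytes may contribute some, and our albumin carries geranylgeraniol too, so none of these media gives me a zero.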